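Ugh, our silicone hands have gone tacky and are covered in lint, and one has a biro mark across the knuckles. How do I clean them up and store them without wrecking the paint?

Wash them in lukewarm water with a little washing-up liquid, let them air dry completely, then dust them with cornflour or a translucent cosmetic powder on a soft brush. Tackiness is usually just skin grease and a little oil from the silicone itself, and the powder restores a dry, matt surface that lint won't cling to. Use your fingertips for washing and skip towels and scourers. Try everything on the wrist or underside first, since pigment in the silicone is durable but surface paint may not be.

For the biro, dampen a cotton bud with 70% isopropyl alcohol and roll it over the mark for a few seconds at a time, changing buds often so you don't spread the ink. Rinse afterwards, and stop if any skin colour comes off. Avoid acetone, white spirit and magic erasers, which can lift or abrade the finish. Do this soon, because ink migrates inwards and an old mark may only fade. If it stays, cover it with makeup made for silicone prosthetics, or ask the maker to retouch it with silicone paint, as ordinary paints won't stick.

Store each hand dry and lightly powdered in its own lidded polypropylene box, somewhere cool and dark. Rest it on plain acid-free tissue with no weight on the fingers, and keep it away from newsprint, dyed fabric, rubber bands and other soft plastics. Handle them with clean hands, wash them whenever they start to grab lint, and keep pens off that bench.

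If they turn sticky again within days, ask the supplier what they are made of. Some hands sold as silicone are really thermoplastic elastomer, which sweats oil and tolerates alcohol poorly, so stick to soap and powder on those. A surface that stays gummy or smears is degrading or never cured properly, and needs replacing. If they're in a running study, photograph them first so you can check that their appearance hasn't changed.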